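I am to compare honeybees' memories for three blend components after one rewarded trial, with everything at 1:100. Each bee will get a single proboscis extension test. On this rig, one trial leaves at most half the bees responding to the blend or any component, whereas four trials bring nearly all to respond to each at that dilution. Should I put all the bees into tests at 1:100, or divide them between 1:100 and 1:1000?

Extinction over repeated tests is the obvious worry, but no bee is tested twice. I pause longer over using a binary score at full stimulus strength, since an output already at its limit can conceal large differences underneath. Old mice can produce nearly normal ear emissions despite losing many hair cells, for reasons still unsettled. In well-trained bees, unequally learnt components can all elicit extension, probably through a ceiling, until tested tenfold below the weakest training concentration.

For that to affect me, better learning would have to stop producing more responders. But my bees will be halfway up the scale at most, and extra training raises responses to every component at this very dilution. I have room to see differences. I will assign bees randomly to odorants, test them all at 1:100, and compare the proportions.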